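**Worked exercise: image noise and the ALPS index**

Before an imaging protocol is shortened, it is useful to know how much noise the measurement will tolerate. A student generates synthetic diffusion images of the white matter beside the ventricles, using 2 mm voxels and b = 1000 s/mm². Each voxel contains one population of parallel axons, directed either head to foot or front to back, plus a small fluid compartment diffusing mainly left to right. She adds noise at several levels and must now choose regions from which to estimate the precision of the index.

Ordinary placement on the colour fractional anisotropy (FA) map is appropriate for these images.

In living brains, that placement can mislead. Some left–right axons thread through the projection and association tracts, increasing Dxx while leaving the colour and FA unremarkable. Regions are then better chosen after blacking out voxels in which λ2/λ3, the middle eigenvalue over the smallest, is above roughly 1.8.

The student's model, however, has one axon population per voxel. Any excess left–right diffusion in the noiseless images comes from the fluid compartment, which is what she intends to measure. A mask would have no crossing axons to remove and could discard the voxels with the strongest fluid signal. She therefore follows the standard procedure.

1. Fit tensors to the noiseless images and display the colour FA map.
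2. Select a slice in which the blue projection band and green association band are well separated.
3. Put a 2 × 2 voxel region inside each band on each side, away from its borders.
4. Read the mean Dxx and Dyy from the projection region, and the mean Dxx and Dzz from the association region.
5. Evaluate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for each side to obtain the reference values.
6. Refit the tensors for many independent noisy copies at each noise level, and repeat the calculation in the same regions.

The standard deviation across copies gives the precision, while the departure of their mean from the reference gives the bias due to noise. Holding the regions fixed keeps placement differences out of both figures. She can then identify the lowest signal-to-noise ratio that meets her needs, remembering that real participants add variation from movement and anatomy.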